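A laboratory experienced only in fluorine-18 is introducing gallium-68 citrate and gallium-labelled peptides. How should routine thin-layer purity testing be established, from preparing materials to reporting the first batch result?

Set up separate methods for citrate and peptides, and prove each with deliberately bad samples. Unlike fluoride, gallium forms colloid and can bind the mobile phase.

1. Cut iTLC-SG strips about 10 cm long, pencil an origin at 1.5 cm and store them dry.
2. For peptides, use equal volumes of 1 M ammonium acetate and methanol. Product migrates while free and colloidal gallium stay near the origin. To distinguish those impurities, add a strip in 0.1 M sodium citrate at pH 5, which moves free gallium. Kit or monograph methods take precedence.
3. For citrate, use 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, or failing that, 9:1 methanol and glacial acetic acid. Only product should migrate. Don't substitute paper in aqueous acetate, where some free gallium can run with product. This varies between labs, so check your separation in step 4. A second strip in acid-citrate-dextrose shows colloid at the origin.
4. Run acidic eluate, neutralised eluate and each product to fix the integration regions. Neither eluate should reach the product region on the purity strip.
5. Validate specificity, precision, quantitation limit, recovery near the specification and scanner linearity. Recheck resolution, since gallium's more energetic positrons can broaden peaks.
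6. After three successful trial batches, test the first routine batch. Spot 1 to 2 µL, develop promptly in a covered tank, dry and scan.
7. Report product counts as a percentage of total background-corrected counts, with the chromatogram, sampling time and limit, commonly at least 95%.

Keep dedicated, labelled tanks, because stray citrate can move free gallium and make a poor peptide batch pass.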